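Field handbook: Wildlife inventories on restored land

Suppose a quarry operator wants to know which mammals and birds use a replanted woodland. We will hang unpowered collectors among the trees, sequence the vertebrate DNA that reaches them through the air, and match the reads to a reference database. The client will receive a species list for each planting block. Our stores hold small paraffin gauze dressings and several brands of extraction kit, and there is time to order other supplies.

A list made with whatever is in stores could leave out many of the woodland's animals. In two-day winter sampling of Queensland urban wetland, dry cotton extracted with DNeasy Blood & Tissue gives about twice the taxa of smaller, differently mounted paraffin gauze with Zymo Quick-DNA, its best pairing. That margin isn't established for woodland.

1. Mount dry, sterile 7.5 × 7.5 cm cotton gauze on steel rings and hang it for two days. Pilot any alternative alongside it, since this is a new habitat.
2. Use more than twelve collectors per block where possible. Expect the list to be still growing at twelve.
3. Extract each whole gauze with Blood & Tissue. **Do not substitute kits.** Zymo nearly erases cotton's advantage, and MagMAX can leave no wild species identified.
4. Lyse for one hour. Elute twice with 50 µL, waiting five minutes before the first spin.
5. Amplify separately with Mamm02 plus human blocker and with V12S-U, because either alone misses about a third of their joint list. Run 40 cycles and pool triplicates. The timings, volumes, blocker and PCR settings work, though they aren't proven best.
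6. Report species as detected or undetected, because some wildlife will still be missed.
7. Before using paraffin, test whether it hampers recovery, which remains only a possibility. Dry equal small amounts of non-local vertebrate cells onto equal-sized, unexposed pieces of both gauzes in triplicate. Include unspiked blanks and a gauze-free spike. Extract with Blood & Tissue and run spike-specific qPCR neat and diluted tenfold.
8. Reject paraffin if it falls short beyond replicate scatter. A gap that narrows on dilution suggests inhibition, and one that persists suggests extraction loss. Similar recovery tells you nothing about capture, so in that case field-test matched areas and mounts while running the inventory on cotton.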